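A crippled protein can do a surprising amount if there is plenty of it. One adrenaline receptor mutant, described as uncoupled from signalling, still triggers a substantial calcium response when overproduced, despite reaching the cell surface poorly. Probably the few receptors that arrive suffice, because the cell amplifies their signal. Any sensitive readout can conceal a large loss in this way.

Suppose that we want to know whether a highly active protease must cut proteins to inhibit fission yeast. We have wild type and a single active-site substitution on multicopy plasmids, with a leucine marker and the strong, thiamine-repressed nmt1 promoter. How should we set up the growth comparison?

Two supposed zeros are involved, a repressed gene and an inactivated enzyme, and catalysts can magnify whatever escapes either restriction. Here induction supplies the receptor's abundance, and repeated cutting supplies the amplification. Both strains might stop growing, making cleavage seem unnecessary.

For this protease that is only a suspicion, but potent Rho-modifying glycosyltransferases set a precedent in budding yeast. Wild type can inhibit even on repressing glucose, probably through leak, while galactose induction stops the mutant too. Equal inhibition after induction therefore doesn't establish independence from catalysis.

Spot matched fivefold dilutions of both strains and empty vector, with and without thiamine. Read the repressed plate as a low-dose experiment, and draw conclusions wherever the mutant grows and wild type struggles. If both grow with thiamine and neither without, try a weaker promoter.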